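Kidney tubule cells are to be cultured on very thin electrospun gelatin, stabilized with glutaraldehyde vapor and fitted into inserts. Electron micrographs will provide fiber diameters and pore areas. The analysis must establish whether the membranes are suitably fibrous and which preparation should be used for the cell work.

Because the vapor can fuse bare fibers, we will compare unbacked, foil-backed and polyvinylpyrrolidone (PVP)-backed mats before treatment, after 90 minutes over 25% glutaraldehyde in separate identical jars at room temperature, and after washing. Thin gelatin on thick PVP fibers keeps its fiber shape and diameter, with moisture absorption, anchoring and gelatin's own tolerance of short exposures all candidate explanations. The PVP becomes a film that can support mounting and then dissolve. We will use unbacked mats unless they fuse or break during mounting, in which case we will try PVP first.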